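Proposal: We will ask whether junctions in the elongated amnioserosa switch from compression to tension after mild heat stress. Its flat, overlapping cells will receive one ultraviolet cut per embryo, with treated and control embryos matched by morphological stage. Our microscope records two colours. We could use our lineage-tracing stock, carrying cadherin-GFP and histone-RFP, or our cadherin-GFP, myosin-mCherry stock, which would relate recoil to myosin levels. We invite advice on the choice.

Review: Heat alters developmental timing, but matching by morphology answers that objection. The choice turns instead on the assumption that the laser injures only what it is pointed at. Where components are closely stacked, an intervention can catch a second one, and unless that component is observed, its contribution is silently attributed to the first.

Nuclei in this tissue frequently extend beneath junctions. Although most cuts draw the surroundings inward, those that hit nuclei are associated with outward movement. The link is correlative and unexplained, but it imitates exactly the switch being sought. Should heat change nuclear position or cell thickness, hit rates could differ between groups, and the applicants might report new tension where there is none. Myosin intensity would not identify the affected cuts.

I recommend the histone stock, with the red channel used to keep cuts off nuclei. The applicants should establish the extent of damage in pilot cuts under both conditions. Immediately before each shot, they should acquire a stack through the nuclear layer and select a junction with that much clearance from all nuclei, including those of adjacent cells. Nuclei should be imaged again and scored by someone unaware of the direction of movement, with hits reported separately for each group. A switch to tension should be considered only if heated embryos move outward more often when nuclei are spared.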